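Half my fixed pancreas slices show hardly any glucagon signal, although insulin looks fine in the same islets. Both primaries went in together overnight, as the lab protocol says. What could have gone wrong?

The likeliest explanation depends on where the slices came from, so check first whether the failures sort by block or by staining run. If they follow the block, I'd bet on anatomy. Islets from the uncinate and posterior head are rich in pancreatic polypeptide cells and have few alpha cells, yet still stain for insulin. Stain a neighboring slice for pancreatic polypeptide, and use body or tail next time.

If they follow the run, suspect marginal glucagon staining, since abundant insulin can look fine under poor conditions. Use a fresh aliquot and secondary, and try twofold and fourfold more primary. Check that the primaries come from different hosts and the secondaries are cross-adsorbed.

If the weak slices were fixed longer, the epitope may be masked. Try pH 6 citrate for 20 minutes at 95°C for paraffin, or 30 minutes at 80°C for floating slices. In thick slices, glucagon only at the surfaces means poor penetration, so use 0.3% Triton and two to three days of rocking, without letting slices overlap.

The quickest test is to stain spares from a good and a bad sample side by side for glucagon alone, with and without retrieval. Recovery points to technique. If the bad one stays blank, try an antibody against another glucagon epitope before concluding that alpha cells are scarce.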